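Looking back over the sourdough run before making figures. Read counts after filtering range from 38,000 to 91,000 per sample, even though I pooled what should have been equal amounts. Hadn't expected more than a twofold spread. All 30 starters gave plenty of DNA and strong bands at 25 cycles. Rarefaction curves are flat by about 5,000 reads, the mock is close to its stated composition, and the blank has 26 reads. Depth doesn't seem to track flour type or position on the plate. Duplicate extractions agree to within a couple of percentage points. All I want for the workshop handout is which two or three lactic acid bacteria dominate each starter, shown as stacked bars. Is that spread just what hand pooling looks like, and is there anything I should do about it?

Yes, that's ordinary hand pooling, and there's nothing to fix. A 2.4-fold spread easily comes from small errors in quantification and pipetting. Your shallowest sample has over seven times the reads needed to flatten its curve, and the mock, blank and duplicates all look good.

Convert each sample to percentages, with no need to rarefy, and go ahead with the bars:

- Remove any chloroplast and mitochondrial reads from the flour before calculating percentages, then average the duplicates.
- Show the top eight or so taxa across the starters in consistent colours, with the rest in grey as "Other".
- Label by genus wherever the species is ambiguous, since short 16S reads can't separate some close relatives. Lactobacillus was split in 2020, so participants may know Fructilactobacillus sanfranciscensis by its old name.

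A caption such as "Share of bacterial sequences; yeasts not measured" will head off the likeliest workshop question.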